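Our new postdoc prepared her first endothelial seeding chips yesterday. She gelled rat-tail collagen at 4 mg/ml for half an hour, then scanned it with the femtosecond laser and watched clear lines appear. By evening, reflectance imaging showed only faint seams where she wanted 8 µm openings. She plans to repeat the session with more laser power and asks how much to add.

She should change the timing first. The clear lines suggest that the laser was already producing bubbles, but collagen this young closes as they collapse, and extra power does not address that. Have her keep the next gels wet for about 24 hours after setting, then calibrate and write. She should judge success by reflectance and bead flow only after the bubbles are gone, up to two hours later. Expect stable lumens near 8 µm in this collagen, although the evidence is qualitative and any shorter wait would need testing with the same checks.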